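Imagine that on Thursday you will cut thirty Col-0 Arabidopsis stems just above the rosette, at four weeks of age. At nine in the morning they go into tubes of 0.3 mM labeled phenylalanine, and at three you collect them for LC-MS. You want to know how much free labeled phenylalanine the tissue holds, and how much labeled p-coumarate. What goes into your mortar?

Only the bottom two centimeters should go in. Rinse those pieces three times and pool them in tens, and you have three samples.

I know it is tempting to grind everything, since more tissue sounds like more signal. But by three o'clock, both labeled compounds will be around twenty to thirty times more concentrated in that little stub than higher up. Add the rest and you mostly add weight. The unlabeled pools would give you no warning, because they are similar all along the stem.

Why the base? It has higher lignin-pathway enzyme activity and consumes phenylalanine, so it might pull label out of the xylem. It is also a wound sitting in the feed, so it might load directly while the xylem carries label past to the leaves and flowers. That question is open.

If you later want flux, you can feed 1 mM and track labeled lignin over time in the same segment. Just remember what tissue you are describing. Sample the base, and write "fed cut end" beside any rate you report.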